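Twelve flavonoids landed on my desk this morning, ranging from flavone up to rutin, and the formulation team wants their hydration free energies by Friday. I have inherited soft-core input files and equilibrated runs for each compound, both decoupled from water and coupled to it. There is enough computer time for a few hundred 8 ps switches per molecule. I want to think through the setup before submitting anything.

What must the water do in those 8 ps? For rutin, it has to vacate a large volume. A linear schedule advances regardless of whether the water has moved, so I would pay for a late, irreversible expulsion.

I want coupling that responds to the delay. Enveloping distribution sampling provides it on top of the existing soft cores:

U = −(kT/s) ln[(1−λ)exp(−sU_off/kT) + λexp(−s(U_on−E)/kT)].

My first task is to extract the average μ and standard deviation σ of U_on − U_off from each inherited run. The target then slides as E = (1−λ)μ_off + λμ_on, and my opening guess is s = −10kT/(|μ_off−μ_on| + 2σ_off + 2σ_on). I must keep that minus sign, because it makes an energy gap above the target increase the coupling, which empties the cavity sooner.

I'll switch both ways, record work including the sliding offset, and add μ_on to Bennett's insertion estimate.

Support for this in molecules rests on a single force field, so I'll first check on rutin that half the sum of the mean forward and backward work falls below its linear-coupling value.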